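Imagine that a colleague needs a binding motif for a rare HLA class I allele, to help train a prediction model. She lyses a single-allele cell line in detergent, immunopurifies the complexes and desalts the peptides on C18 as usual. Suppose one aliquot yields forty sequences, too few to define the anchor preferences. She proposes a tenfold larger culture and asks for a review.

Forty sequences do not establish that she lacks material. C18 carries over detergents and polymers that suppress ionization and compete for fragmentation, so her eluate could still hold hundreds of identifiable ligands. Hydrophilic interaction cleanup on polyhydroxyethyl aspartamide (PHEA) roughly triples identifications in heavily contaminated cell-line preparations.

She should dry the leftover eluate and load it onto PHEA in 90% acetonitrile with 20 mM ammonium formate, pH 3. After washing in that solvent, she should elute with 50% acetonitrile containing 0.2% acetic acid. Postpone the larger culture and build the motif from the rerun.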